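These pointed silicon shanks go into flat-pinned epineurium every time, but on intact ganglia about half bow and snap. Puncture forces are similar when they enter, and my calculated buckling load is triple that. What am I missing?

My best bet is that your calculation assumes a tip constraint that the intact ganglion doesn't provide. Pinned epineurium is taut and square to the probe, so the tip catches immediately. A ganglion is curved, and it dimples and rolls, letting even a pointed tip move sideways. Going from a pinned tip to a free one raises the effective length factor K from 0.7 to 2 and cuts the buckling load about eightfold, wiping out your threefold margin. Your puncture forces also describe only the successful attempts, so remeasure with a shank too stiff to buckle.

Film a few insertions from the side, ideally with synchronized force, and look for these causes in order:

- If the ganglion shifts before the shank bows, stabilize it. Put a small silicone platform underneath, or pin the adjacent connective tissue under light tension, sparing the blood supply.
- If the ganglion stays still but the tip skates, the approach is too oblique. Aim at the crown, within about 5 to 10 degrees of perpendicular, and check that the shank is parallel to the drive axis.
- If the tip stays planted and force climbs well beyond your usual puncture value, you are hitting tougher patches. Clear the loose tissue over the capsule and keep it wet.

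The peak force on failed attempts is a useful shortcut. Bowing at or below normal puncture force implicates the tip constraint, while bowing near your calculated load implicates the capsule. Also check that you used the full unsupported length and cubed the thickness rather than the width.

Contact varies between attempts, so size the shank with K = 2, then add about a twofold margin. For the next attempt, I'd support the ganglion and cut the exposed length to about 40%, assuming you used 0.7. A temporary PEG brace on the upper shank works well, dissolved with saline once the tip is through. Keep it dry until then, and stop at the first sign of bowing, since silicon springs back if it hasn't cracked. Doubling the thickness instead gives eight times the stiffness, but also raises puncture force, so recheck the margin.

If failures persist, nick the capsule with a sharp tungsten needle and insert through the opening.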